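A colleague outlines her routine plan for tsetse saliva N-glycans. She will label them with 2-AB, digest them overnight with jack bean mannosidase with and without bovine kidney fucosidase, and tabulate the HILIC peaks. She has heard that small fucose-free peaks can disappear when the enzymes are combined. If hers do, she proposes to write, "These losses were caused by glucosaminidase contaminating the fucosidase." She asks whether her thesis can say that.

The sentence claims more than this plan could show. Minor fucose-free glycans ending in GlcNAc do disappear in such digests, and trace glucosaminidase is the probable cause, since it would remove the residue that blocks mannosidase. But the mixture might simply trim exposed mannose further, shifting the peaks with their GlcNAc still attached.

First secure the assignments, using checks that hold under either explanation.

1. Incubate a separate aliquot with only Streptococcus pneumoniae β-N-acetylglucosaminidase (10 μL, 50 mM sodium acetate, 37°C, 16 hours). Loss of a peak relative to an undigested control indicates terminal GlcNAc.
2. Establish its composition by mass spectrometry of undigested material, because the same glycan could also bear fucose.
3. Include it in the fucosylation figures only if that composition contains fucose.

For peaks that prove to be GlcNAc-terminated and fucose-free, she could then write, "These glycans were lost in the combined digest, probably owing to trace β-N-acetylglucosaminidase in the fucosidase preparation."

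To say more, she must test the preparation.

4. Incubate the labelled pool, or a fucose-free standard with terminal GlcNAc, with and without fucosidase alone. Keep the buffer, dose and duration the same as in the combined digest.
5. Compare the masses. A drop of 203 Da demonstrates glucosaminidase activity. A drop of 146 Da from the suspect glycan demonstrates real fucose. An unchanged suspect glycan directs attention to the mannosidase step or sample handling.
6. If the side activity appears, try a recombinant fucosidase or a shorter incubation first. Repeat the test to see whether the change helped, and verify that a fucosylated standard is still cleaved.

The thesis should name the supplier, lot and incubation time, and confine its claim to the minor peaks examined under those conditions. She should report glucosaminidase activity as a finding if she sees the 203 Da loss, and keep "probably" in the sentence if she skips that test.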